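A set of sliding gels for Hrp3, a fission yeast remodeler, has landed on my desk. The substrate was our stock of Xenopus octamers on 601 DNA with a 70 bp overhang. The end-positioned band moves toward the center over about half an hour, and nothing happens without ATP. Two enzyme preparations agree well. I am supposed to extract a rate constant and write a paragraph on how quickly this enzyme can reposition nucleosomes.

A quick fit would present the rate on frog histones as the enzyme's natural speed. Those could be far apart. Budding yeast INO80 is some forty to fifty times faster on its own histones in the cold, although it senses flank length normally on either kind. Sensible behavior on my gels therefore cannot vouch for the substrate. That precedent covers only one remodeler on artificial DNA, so I have to measure whether Hrp3 cares.

I will assemble a small batch with all four fission yeast histones on the very same DNA. Then I will run both substrates together, starting with 10 nM nucleosomes and 40 nM enzyme and confirming saturation. If either finishes too soon to sample, I will cool both. Fitting y = p + (y0 − p)exp(−kt), where y0 and p are the initial and final fractions remodeled, gives each rate constant k.

If the rates differ, separate histone swaps will locate the cause. Frog H4 is acceptable for INO80, but here it must first be checked against the fully matched batch.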